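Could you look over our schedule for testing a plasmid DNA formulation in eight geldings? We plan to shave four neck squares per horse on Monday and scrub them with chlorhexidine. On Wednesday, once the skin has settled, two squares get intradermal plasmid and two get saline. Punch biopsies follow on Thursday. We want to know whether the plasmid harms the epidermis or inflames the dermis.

Clip gently before injecting, and move the shave to Thursday, immediately before biopsy. Horse skin shaved and scrubbed on Monday can still be microscopically ulcerated and inflamed on Thursday, however settled it looks. Your saline squares would share that injury, which could conceal epidermal harm from the plasmid.

1. Pilot the revised preparation, including your antiseptic. Late shaving gives inflammation little time to develop, but it is untested, and scrubbing may contribute to the injury.
2. Handle all injection squares identically, including local anaesthetic. Add a prepared, uninjected square and an untouched one.
3. Include horses receiving only vehicle, since a systemic response could raise counts at saline squares.
4. Grade the epidermis and both dermal layers separately and blind.
5. Stain for calprotectin, since H&E grades may miss a difference. Average positive myeloid cells over five random fields per dermal layer, excluding epidermis and hair sheaths, which also stain. Compare within each gelding, watching the reticular dermis especially.

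Blame the plasmid only for ulceration above background. If controls still ulcerate, a tie leaves epidermal safety unresolved.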